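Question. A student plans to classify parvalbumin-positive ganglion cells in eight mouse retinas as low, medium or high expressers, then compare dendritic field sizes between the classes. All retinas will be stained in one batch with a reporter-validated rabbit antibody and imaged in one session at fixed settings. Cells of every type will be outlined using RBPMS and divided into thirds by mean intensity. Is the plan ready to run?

Model answer. Variation between runs would ordinarily be the first worry, but there is only one staining batch and one imaging session.

The weak point is that a mixed population is being placed on a single scale. If a detector responds less to one kind of member, that whole kind slides down the list. Percentile cutoffs preserve the wrong order, and replication reproduces it.

Large ganglion cells are vulnerable in this way: for reasons unknown, they can stain weakly with one parvalbumin antibody and strongly with another that marks the very same cells. Since large somata tend to carry wide dendritic fields, the student might conclude that low expressers have the widest fields, when another reagent would suggest the reverse.

The plan is not ready, because specificity does not validate a brightness ranking. The student should add a parvalbumin antibody from a second host, ideally recognizing a different epitope, with single-antibody controls and a fluorophore swap. Cells should be divided into thirds separately for each antibody, the assignments cross-tabulated, and the dendritic comparison made twice. An effect is credible if both versions point the same way and differ little relative to its size. Without that confirmation, the bottom third should be called "less intensely labeled with this antibody," with the reagent identified.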